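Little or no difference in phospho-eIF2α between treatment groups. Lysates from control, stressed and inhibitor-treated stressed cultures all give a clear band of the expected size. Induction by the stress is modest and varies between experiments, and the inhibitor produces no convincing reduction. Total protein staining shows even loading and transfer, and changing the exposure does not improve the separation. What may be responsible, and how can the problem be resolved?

Most likely, high basal phosphorylation is masking a small induction, leaving little for the inhibitor to reverse. Run fresh controls beside 1 µM thapsigargin for one hour, plus your stress at 0.5, 1, 2 and 4 hours. Normalise to total eIF2α.

- If controls stay high, use cultures at 60 to 70% confluence, refeed two hours beforehand, and lyse immediately with phosphatase inhibitors, since crowding and handling cause stress.
- If even thapsigargin barely registers, load a 2.5 to 20 µg series, because shorter exposures cannot fix overloading. Then try another antibody.
- If only thapsigargin works, strengthen the stress or sample earlier, before GADD34 reverses phosphorylation.
- If induction improves but inhibition fails, titrate the inhibitor and consider another eIF2α kinase. ISRIB acts downstream and should not reduce this band.

ATF4 often gives clearer separation if differences remain small.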